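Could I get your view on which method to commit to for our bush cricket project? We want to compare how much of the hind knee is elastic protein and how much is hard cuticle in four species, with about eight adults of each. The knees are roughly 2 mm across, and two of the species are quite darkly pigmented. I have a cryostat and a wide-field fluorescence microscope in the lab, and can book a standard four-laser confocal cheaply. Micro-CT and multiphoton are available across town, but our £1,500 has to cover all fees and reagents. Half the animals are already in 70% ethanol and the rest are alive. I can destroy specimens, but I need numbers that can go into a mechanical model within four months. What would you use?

I'd use cryosections on the confocal, measuring areas through serial sections to get volumes. A dark 2 mm knee is too opaque to image whole, and sectioning largely removes the pigment bias between species.

Embed fresh knees in OCT, cut at 20 to 30 µm in a consistent orientation, and mount in buffered glycerol. Use adhesive slides, or sectioning tape if the cuticle shatters. Excite at 405 nm and collect about 420 to 480 nm for resilin, then use 488, 561 and 640 nm for the harder cuticle, with fixed settings. Trace 10 to 15 evenly spaced sections per knee from a random start, and multiply summed area by spacing.

Hard cuticle can also glow blue at 405 nm and inflate your resilin estimate, so check on your wide-field with a UV filter that the regions you trace dim in acid and recover in alkali. If the boundaries are unclear in the pilot, try staining overnight with 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100 (excite at 488 nm, collect 520 to 580 nm). It marks resilin in froghoppers and planthoppers but isn't chemically specific, so confirm that it matches UV photographs taken before staining.

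Ethanol dehydrates resilin, so rehydrate preserved knees overnight in PBS. To measure that bias, section one knee fresh and its partner after ethanol in a few animals, especially if preservation differs by species.

Allow three weeks for a pilot on the darkest species, two months for the batch and the rest for analysis. If sections won't hold together, image the cut faces of bisected knees. Micro-CT of one knee per species is worthwhile if your model needs 3D shape, but it won't reliably identify resilin. Stiffness values must come from the literature or mechanical tests.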